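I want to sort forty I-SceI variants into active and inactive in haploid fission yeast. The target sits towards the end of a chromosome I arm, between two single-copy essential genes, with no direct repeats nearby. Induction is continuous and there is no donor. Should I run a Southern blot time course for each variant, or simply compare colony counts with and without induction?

Counting colonies detects a cut only if the cell then dies, and an extra requirement like that can hide real activity. Some amino acid activating enzymes similarly look dead in an exchange assay, probably because it needs their reaction to run backwards.

Your mention of a chromosome end made me check. In this yeast, a break near a dispensable tip can heal in nearly every cell, because degradation reaches an inward repeat that recombines to supply a new end. But the cell must be able to live without the tip. Yours carries an essential gene, so that escape is closed.

Count colonies, which is much less work. Divide induced by uninduced counts for each variant, normalise to a strain lacking the target, and take clearly reduced survival as activity.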